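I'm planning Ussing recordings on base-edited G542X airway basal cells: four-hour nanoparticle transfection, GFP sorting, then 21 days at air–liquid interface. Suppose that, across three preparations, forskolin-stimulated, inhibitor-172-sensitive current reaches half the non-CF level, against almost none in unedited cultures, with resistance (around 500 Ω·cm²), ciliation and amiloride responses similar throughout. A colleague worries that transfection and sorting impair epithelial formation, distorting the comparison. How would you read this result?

Let's start with what the chamber measures, which is net charge moving across the epithelium. The part that rises with forskolin and falls with inhibitor-172 reflects anion transport through CFTR. It depends on having working channels, a driving force and a reasonably intact barrier. If editing had restored nothing, we would expect the sorted cultures to resemble the unedited ones, with an amiloride response but almost no CFTR current.

Now we can take your colleague's concern seriously. Transfection and sorting can stress basal cells, and a leaky or poorly differentiated sheet could give misleading currents. To explain this result, though, the handling would have to turn almost no response into half the non-CF response. Damage would usually reduce CFTR current, and a passive leak would not switch on with forskolin and off with the inhibitor. We also have direct checks: resistance is around 500 Ω·cm² throughout, ciliation is similar, and matching amiloride responses show comparable active sodium transport. Any impairment big enough to matter should have disturbed at least one of these.

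Could sorting instead favour cells that later express more CFTR, such as precursors of secretory cells or ionocytes? Ciliation would not fully exclude that, and it could shift the exact percentage. But more of those cells would still make almost no functional channel from uncorrected G542X, so selection cannot plausibly create a response this large.

We should read this as substantial, reproducible restoration of CFTR function by editing, to about half the non-CF level, in epithelia that have formed comparably well. Your own measurements answer the worry about epithelial formation. The figure applies to the GFP-enriched population, so we would report its editing frequency alongside the current, without assuming that unsorted cultures would do as well.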